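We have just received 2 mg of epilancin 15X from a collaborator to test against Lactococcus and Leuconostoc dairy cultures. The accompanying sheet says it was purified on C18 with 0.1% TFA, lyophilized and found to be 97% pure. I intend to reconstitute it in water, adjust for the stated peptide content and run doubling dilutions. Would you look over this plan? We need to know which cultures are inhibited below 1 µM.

Freeze-dry the peptide from 2 mM HCl at least three times before making your water stock. For your vial, use about 6 mL each time, freeze it in liquid nitrogen and let it dry overnight. Do not try to hurry things with much stronger acid, which can attack the dehydro residues.

Your powder is a trifluoroacetate salt, and 15X gives markedly higher MICs in that form. A susceptible culture could therefore land on the wrong side of your 1 µM cutoff. This happens even though the carryover is too dilute to affect growth by itself. Your content adjustment corrects only the amount of peptide, whereas HCl drives the counterion off as TFA.

After the last drying, add sterile water, measure the concentration afresh and confirm the mass. Fluorine NMR can verify removal. Then test from 20 down to 0.01 µM, with Staphylococcus carnosus as a sensitive control.

No dependable conversion factor between the salts is established. To see the difference in your cultures, hold back a little original powder for replicated, equimolar tests.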